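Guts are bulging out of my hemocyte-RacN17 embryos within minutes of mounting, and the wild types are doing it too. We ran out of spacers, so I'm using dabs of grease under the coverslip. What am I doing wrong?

You're almost certainly squashing them. With wild types bulging within minutes too, the mount is the culprit: grease gives way as you press or as capillary force pulls the coverslip down, and an embryo is only about 180 µm thick.

1. Make rigid spacers from coverslips. Stick a No. 1.5, about 170 µm thick, on either side of the embryos with a little nail polish and let it dry. If they still flatten, stack two No. 1 coverslips per side.
2. Cover the embryos with halocarbon oil and lower the top coverslip onto the supports without pressing. Use grease only to anchor its outer edges, and don't wick oil away.
3. If bulging starts only on the microscope, the objective is probably pushing the glass. Find focus at low power and check your z limits.
4. If it starts before the coverslip goes on, suspect handling damage. Keep 50% bleach to about two minutes, rinse well and transfer with a soft brush.

To check, leave ten wild types in uncovered oil beside ten in the new mount for half an hour. If only the covered ones bulge, raise the spacers. With an inverted microscope, you can skip spacers altogether by gluing embryos to a glass-bottomed dish with heptane glue and covering them with oil.

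Exclude the grease-mounted embryos from your analysis, even intact ones, because compression can alter hemocyte migration. If RacN17 embryos still herniate once the wild types are fine, suspect the genotype, since trapping hemocytes in the head can itself cause this, possibly through the collagen IV they deposit there.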